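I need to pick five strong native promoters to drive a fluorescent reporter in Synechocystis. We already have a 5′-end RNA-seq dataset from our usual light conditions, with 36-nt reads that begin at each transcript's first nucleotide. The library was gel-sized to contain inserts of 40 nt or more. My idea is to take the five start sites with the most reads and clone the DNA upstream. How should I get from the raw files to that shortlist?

Build the shortlist from counts split by insert length. Even after gel sizing, something like half the reads may reach the 3′ adapter. Direct alignment would lose them, while trimming and pooling could favor promoters that mostly yield tiny RNAs. Find and strip the adapter, retain the 5′ bases, align, and tally each start by length, treating matches under about 14 nt as tentative. Prefer promoters rich in full-length reads. Short inserts might be abortive transcripts, but that is unproven and random priming also produces them, so verify your choices by fluorescence.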